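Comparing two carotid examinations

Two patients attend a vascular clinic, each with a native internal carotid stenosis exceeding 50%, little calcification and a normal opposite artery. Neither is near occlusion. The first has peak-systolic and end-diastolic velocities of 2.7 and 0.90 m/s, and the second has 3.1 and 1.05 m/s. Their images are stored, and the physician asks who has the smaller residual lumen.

Measure lesion length before answering. Although viscous resistance suggests that length should slow the jet, longer stenoses show higher velocities at a given area, so velocity alone exaggerates their tightness.

Measure the entire narrowing, L, in millimetres, in diastole, in the view where it looks longest. Estimate minimal area in mm² from both peak-systolic (PSV) and end-diastolic (EDV) velocity:

A = 0.31 × L/(PSV − 2.02)

A = 0.12 × L/(EDV − 0.63)

Suppose the lengths are 9 and 22 mm. Both equations then give about 4 mm² for the first patient and 6 mm² for the second. The slower jet belongs to the tighter artery.

Remeasure if the equations disagree markedly. Discard results when a denominator is negative or near zero, or the area exceeds the normal distal lumen. Flag lesions under about 7 mm, where no length effect is established.

These rough estimates should never decide treatment alone. Findings differ between laboratories, so check them against local intravascular ultrasound areas. Duplex length is an unvalidated substitute for angiographic length and needs a second observer.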